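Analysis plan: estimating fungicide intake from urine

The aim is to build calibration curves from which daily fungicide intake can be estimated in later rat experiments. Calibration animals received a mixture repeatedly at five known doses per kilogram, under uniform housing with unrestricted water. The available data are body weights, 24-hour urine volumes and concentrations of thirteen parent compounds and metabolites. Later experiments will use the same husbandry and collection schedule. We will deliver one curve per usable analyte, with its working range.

The usual approach is to calibrate on amount excreted, assuming that this removes dilution noise. Under these conditions it can weaken the dose relationship for most of a mixed panel, making intake estimates less precise. Much dilution is probably averaged out already, incomplete collection adds volume error, and variation in absorption, metabolism and assay recovery persists. Even polar metabolites may improve by only a few hundredths in R², or deteriorate. Concentration will therefore be the default input, and a moderate R² will not itself justify conversion.

Since the supporting evidence is limited, each analyte will be assessed as follows.

1. We will examine urine volume across doses. Any trend will be flagged, because conversion would then change the calibration signal itself.
2. Amount will be calculated as concentration times volume. Amount per kilogram will be added if body weights differ.
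3. Using detected values, we will subtract dose-group means from log concentration and log volume to obtain c and v. The residual variance of log amount equals Var(c) + Var(v) + 2Cov(c,v).
4. We will regress c on v. A slope of −1 indicates pure dilution, and zero indicates independence from flow. Only slopes below −0.5 mean that conversion reduces log-scale scatter.
5. Both measures will be fitted against dose in identical sets of animals. Bootstrapping animals within dose groups will provide a 95% interval for the R² difference. Amount will replace concentration only if that interval lies wholly in its favour.
6. We will assess rank correlation and separation of adjacent doses. Where the response flattens, the working range will end below the plateau.

The final curves will use the measure selected for each analyte. They will not be applied to spot samples, humans or treatments affecting kidney function. Any excretion fractions will be calculated from amounts, regardless of fit.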